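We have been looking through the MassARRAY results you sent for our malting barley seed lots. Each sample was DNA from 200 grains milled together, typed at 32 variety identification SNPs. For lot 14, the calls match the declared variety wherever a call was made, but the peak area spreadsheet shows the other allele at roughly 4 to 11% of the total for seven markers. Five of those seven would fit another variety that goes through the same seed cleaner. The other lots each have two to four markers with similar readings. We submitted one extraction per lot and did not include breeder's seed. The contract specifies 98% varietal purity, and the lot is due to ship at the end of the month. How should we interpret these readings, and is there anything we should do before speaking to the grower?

Treat lot 14 as suspect, but these readings do not show that it fails. Five markers fitting a variety from the same cleaner suggests carryover. However, the other lots show similar signals, and uncalibrated peak areas cannot resolve a 2% limit. Assay background, salt adducts or variation within the variety could also contribute.

First check every marker distinguishing the two varieties, since real admixture should raise nearly all of them. Discount any also raised in other lots. Absent alleles often receive a small area, so subtract each peak's exported area uncertainty from its area and see which readings remain. This could also erase weak real peaks, so it cannot clear the lot.

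Given the deadline, send a fresh, representative sample now for testing of about 400 individual grains, with breeder's seed of both varieties, using a laboratory the contract recognises. Eight off types is 2%, so borderline counts need the applicable tolerance or more grains.

Hold shipment meanwhile, request the cleaner's run order, and tell the grower that a screening result needs confirming.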